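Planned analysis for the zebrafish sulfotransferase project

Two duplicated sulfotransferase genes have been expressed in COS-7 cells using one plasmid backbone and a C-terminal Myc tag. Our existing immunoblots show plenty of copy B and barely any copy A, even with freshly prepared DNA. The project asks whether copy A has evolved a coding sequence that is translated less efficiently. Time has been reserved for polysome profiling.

The primary analysis will ask whether the difference survives recloning. Sharing a plasmid does not cancel its influence, since it may suit B and severely limit A. Both genes will therefore also be expressed from a vector with another 5′ untranslated region, with Myc tags and Kozak sequences unchanged. Using unsaturated, loading-corrected bands from repeated parallel transfections, we will fit log(signal) = protein + vector + protein × vector. An interaction means that relative expression depends on the construct. Polysome profiling will proceed only if A remains scarce in both vectors.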